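Small veins in mouse lung can express the capillary gene Gpihbp1 and carry the supposedly capillary label Aplnr-CreER. Some arterial cells are labelled too. A tube of sorted "capillary cells" is therefore less pure than it seems, as separate arterial and venous markers can reveal.

In the brain, the G42 reporter identifies rapidly firing inhibitory neurons in neocortex but slower ones in piriform cortex. Anyone carrying predictions between the regions will overestimate both firing rate and the current needed for stimulation. In each case, different populations answer to one label.

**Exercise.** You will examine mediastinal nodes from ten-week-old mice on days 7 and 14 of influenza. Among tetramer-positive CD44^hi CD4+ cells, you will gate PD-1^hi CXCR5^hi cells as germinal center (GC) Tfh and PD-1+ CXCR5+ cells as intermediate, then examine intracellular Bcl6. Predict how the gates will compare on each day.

**Solution.** The high gate is our label, and the two days correspond to two vessel types or brain regions. We cannot assume that its occupants are alike. Predicting the difference takes immunology: priming induces intermediate Bcl6, the highest level requires B cells, and GCs arise after day 7, peaking around day 14. Naming the early cells GC-Tfh would overstate their Bcl6 and date that stage too soon.

Expect the gates to have similar Bcl6 on day 7, with the high gate far ahead by day 14. This may not hold everywhere, as labs' results are mixed, so test it. Percent positive hides the change. Use mean fluorescence intensities to calculate (high − naive) / (intermediate − naive), which should move from about 1 to well above 1. Call the cells GC-Tfh only when it does, and when GC B cell counts and GL7+ IgD-negative areas confirm GCs.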